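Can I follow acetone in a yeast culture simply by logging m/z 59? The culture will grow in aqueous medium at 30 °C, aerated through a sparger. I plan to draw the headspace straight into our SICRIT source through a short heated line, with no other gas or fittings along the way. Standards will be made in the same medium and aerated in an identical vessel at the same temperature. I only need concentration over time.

**Best answer:** Yes, the usual reading of m/z 59 as protonated acetone is appropriate. Small ketones do fragment heavily in this kind of source when the gas is very dry, as with cylinder air holding just a few ppmv of water. Your gas comes directly off warm aqueous medium, so it carries abundant water vapour and ionisation will be soft.

Keep the line warm enough to prevent condensation. Record a medium blank, then take a full scan of a standard to confirm the peak. You may also see hydrates, and a proton-bound dimer at m/z 117 when the concentration is high. Build a calibration curve spanning the levels you expect, and dilute the top standard if it lies beyond the useful response range.

Matching the medium, temperature and aeration already gives your standards and culture essentially the same humidity. As with any measurement at one mass, check for other culture volatiles contributing to that peak. You need no extra gas conditioning, so calibrate and log m/z 59 as planned.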